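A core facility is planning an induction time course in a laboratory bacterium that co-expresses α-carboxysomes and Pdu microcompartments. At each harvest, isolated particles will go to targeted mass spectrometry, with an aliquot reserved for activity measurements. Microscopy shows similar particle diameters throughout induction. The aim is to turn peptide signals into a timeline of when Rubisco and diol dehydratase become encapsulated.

An enzyme's signal is proportional to rC + sP, where C and P are its amounts in carboxysomes and Pdu compartments, and r and s are their recoveries. Neither equal diameters nor shared shell proteins make r equal s. Carboxysome purification can leave s near zero, hiding P from any detector, while Pdu purification can likewise hide C. Observing both terms therefore requires splitting every harvest before lysis, performing both procedures without modification, and measuring both enzymes' peptides and activities in each. Evidence beyond one host is lacking, so check recoveries using single-operon strains.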